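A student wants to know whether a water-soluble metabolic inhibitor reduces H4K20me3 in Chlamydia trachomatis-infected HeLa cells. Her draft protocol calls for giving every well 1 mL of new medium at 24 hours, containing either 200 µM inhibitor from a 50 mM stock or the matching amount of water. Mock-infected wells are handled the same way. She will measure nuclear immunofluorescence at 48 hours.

**Question 1. What could this protocol hide from her?**

It could hide a weakened infection phenotype. New medium at 24 hours removes part of the later hypermethylation, for reasons that remain unsettled. Her water control is valid, but it understates what infection does and leaves the inhibitor less to reduce. Because she feeds every well, she cannot see the loss.

**Question 2. How should she deliver the inhibitor?**

She should use the medium already present. The addition equals well volume × target concentration / (stock concentration − target concentration), so 1,000 × 0.2 / 49.8 gives about 4 µL. She mixes this with roughly 100 µL drawn from the well, returns it and rocks the plate, doing likewise with water for controls.

**Question 3. What else belongs in the experiment?**

Above all, she needs untouched wells, along with wells given new medium alone, both infected and mock-infected. Untouched infected wells establish the full phenotype. Against them, fed wells reveal the feeding loss, and water wells test the expectation that direct dosing avoids it. She should also measure bacterial load, because poorer growth alone can lower methylation.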